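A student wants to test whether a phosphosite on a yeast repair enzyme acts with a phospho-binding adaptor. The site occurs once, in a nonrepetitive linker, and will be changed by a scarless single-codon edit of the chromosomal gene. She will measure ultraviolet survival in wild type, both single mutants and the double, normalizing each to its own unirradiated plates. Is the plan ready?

Model answer. Unequal plating efficiency is already handled by the unirradiated plates.

Pairing a site mutant with a partner mutant assumes that each allele introduces just one change. A hidden passenger can create synergy while appearing harmless alone. Phosphosite alleles built on shortened repeat arrays have this problem, because the lost repeats can make a shared pathway appear to be two. Here there is no array to shorten, and only one codon changes.

The double mutant therefore tests the intended pair in otherwise native proteins, and she can proceed with four strains. She should compare its survival across biological replicates with that of the more sensitive single, as expected for epistasis, and with the product of the singles' survivals relative to wild type, as expected for independence.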